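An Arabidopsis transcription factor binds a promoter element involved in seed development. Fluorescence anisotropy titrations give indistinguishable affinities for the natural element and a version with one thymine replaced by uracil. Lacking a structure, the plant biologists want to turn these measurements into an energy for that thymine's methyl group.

Affinity reflects the whole complex. If deleting the methyl costs M and rearrangement recovers X, then RT ln[Kd(U)/Kd(T)] = M − X. A zero therefore cannot establish that M is zero.

A second estimate is needed, so measure RT ln[Kd(C)/Kd(5-methyl-C)] at that position, pairing both bases with guanine. Because compensation is a thinly supported inference, also look for rearrangement by footprinting thymine, uracil and methylcytosine duplexes with DNase I, free and saturated. Uracil differences confined to bound DNA undermine the first estimate, while methylcytosine rescue with normal cleavage supports recognition.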